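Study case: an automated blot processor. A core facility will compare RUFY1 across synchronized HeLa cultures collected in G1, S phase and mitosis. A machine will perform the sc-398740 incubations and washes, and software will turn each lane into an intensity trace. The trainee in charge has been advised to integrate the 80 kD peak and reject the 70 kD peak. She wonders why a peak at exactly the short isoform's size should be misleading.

Question 1. Why is there a 70 kD peak that cannot be counted as short RUFY1?

Answer. In HeLa lysates, sc-398740 detects the long isoform at about 80 kD and also produces a non-specific band at 70 kD. That band survives RUFY1 knockdown, so it comes mainly from something else. Antibodies can bind unrelated proteins, and a gel puts proteins of similar size in the same place. Which protein is responsible here is unsettled, as is whether the real short isoform adds a little signal. Automating the incubations leaves the antibody's specificity unchanged.

Question 2. What would integrating both peaks do to the comparison?

Answer. A constant background moves fold changes toward one. Suppose the upper peak falls from 60 units in G1 to 30 in mitosis while the lower stays at 40. The long isoform has halved, yet the combined area goes from 100 to 70, suggesting a loss of only 30%. Integrating the upper peak alone avoids that background regardless of its origin.

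Question 3. How should she produce and report the measurements?

Answer. She should extract each culture for 30 minutes on ice in RIPA with protease inhibitors, centrifuge at 16,000 × g for 10 minutes, and assay the protein. Equal amounts then go through SDS-PAGE and transfer to PVDF, followed by an overnight block in 10% skim milk. She should program 2 hours of primary antibody and 1 hour of HRP secondary, both at room temperature in PBS with 0.05% Tween 20, with washes after each.

After ECL imaging comes the decisive step, which is to end the integration window at the valley between the peaks so that it contains only the 80 kD peak. She should divide that area by α-tubulin, express each phase relative to G1, and report the values as long-isoform RUFY1.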